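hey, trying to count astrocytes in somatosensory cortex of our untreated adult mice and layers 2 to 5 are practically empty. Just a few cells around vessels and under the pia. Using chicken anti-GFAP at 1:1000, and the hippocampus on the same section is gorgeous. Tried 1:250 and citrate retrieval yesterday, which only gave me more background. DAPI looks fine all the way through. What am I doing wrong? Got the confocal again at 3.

You're doing nothing wrong, that's what GFAP looks like in healthy adult mouse cortex. Most astrocytes in those layers express too little to detect, while those under the pia, around vessels and in hippocampus have plenty. Your hippocampus shows the stain worked, so go back to 1:1000 and skip the retrieval.

For counting, I'd switch to SOX9, which gives nuclei that are easy to separate. Start around 1:500 or the datasheet dilution, overnight at 4°C with 0.3% Triton, and try citrate if it's weak. ALDH1L1 is better if you want cell bodies, though it's harder to segment. S100B is fine if that's what's in the freezer, but it also labels some oligodendrocyte lineage cells, so add SOX10 to exclude them. Rabbit or goat primaries can go alongside your chicken GFAP.

A new stain won't be ready by 3, so use the slot to image your 1:1000 slides, taking cortex and hippocampus at identical settings. That gives you a baseline for reactivity if you have treated mice coming. Grab a tiled DAPI scan from pia to white matter to work out layer boundaries, and try 20x stacks at 1 to 2 µm steps for the later counts. If you don't need those images, give up the slot and get the new primary on tonight.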